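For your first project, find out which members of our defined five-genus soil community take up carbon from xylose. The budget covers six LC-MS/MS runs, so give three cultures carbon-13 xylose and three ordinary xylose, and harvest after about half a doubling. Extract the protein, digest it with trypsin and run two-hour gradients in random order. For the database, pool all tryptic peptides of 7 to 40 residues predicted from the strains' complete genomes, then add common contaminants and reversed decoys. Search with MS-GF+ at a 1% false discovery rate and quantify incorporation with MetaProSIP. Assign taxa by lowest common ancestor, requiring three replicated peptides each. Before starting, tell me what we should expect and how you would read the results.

Half a doubling means that roughly 30% of the community's protein will be new at harvest. A xylose consumer should therefore give a natural-abundance peptide envelope plus a smaller, heavier one. MS-GF+ will miss most heavy forms, but the old protein and unlabelled cultures supply the identifications that MetaProSIP needs. A much later harvest would dilute that old protein and spread label through the community, while a much earlier one would leave little to measure.

Cross-feeding could still mislead me, because a fast consumer may release labelled acetate within this window. I would expect direct consumers to be more highly enriched, but a strain eating xylose alongside unlabelled carbon could resemble a cross-feeder. That limits my claim to assimilation of xylose-derived carbon, which is what we are asking about.

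Shared peptides worry me less. Five different genera should differ in most of their tryptic sequences, and lowest common ancestor assignment sets the conserved ones aside. Complete genomes also keep the database comprehensive and small enough for a sensitive search. The tighter constraint is instrument time, since abundant members will take most of the fragmentation events. Two-hour gradients should comfortably yield three replicated peptides per genus, although a member below about 1% of the protein might be missed. Fractionating to find it would cost the replication that makes the other calls believable.

I will go ahead as designed, expecting to identify most or all five genera, probably with unequal labelling. I will call a genus labelled when at least three of its specific peptides show replicated heavy envelopes absent from the ordinary-xylose cultures. Enrichment will tell me how much of its new protein carbon came from xylose, and the labelled fraction how much new protein it made. A well-covered genus without label has no detectable incorporation in this window, while one with too few peptides remains unresolved.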